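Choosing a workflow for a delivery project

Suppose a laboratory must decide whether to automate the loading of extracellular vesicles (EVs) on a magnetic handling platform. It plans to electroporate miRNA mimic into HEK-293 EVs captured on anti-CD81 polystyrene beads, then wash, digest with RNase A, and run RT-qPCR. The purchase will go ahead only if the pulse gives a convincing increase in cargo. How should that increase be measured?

Cleanup alone biases this decision against automation. Coated beads adsorb mimic, and a portion withstands both washing and RNase. Because RT-qPCR cannot locate the RNA it detects, this background compresses the ratio of pulsed to unpulsed signal.

Blocking reduces the background where further washing barely helps. The EV-beads should spend 5 minutes at room temperature in electroporation buffer containing 25 µg/mL poly(A) carrier before meeting any mimic. RNase digestion follows the pulse as planned. The laboratory should base its purchase on U6-normalized cargo in these blocked samples, divided by that in identically processed unpulsed ones.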